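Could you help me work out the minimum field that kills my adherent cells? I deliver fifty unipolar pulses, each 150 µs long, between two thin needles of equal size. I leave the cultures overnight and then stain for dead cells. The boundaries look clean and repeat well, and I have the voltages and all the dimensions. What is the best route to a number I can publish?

The natural first move is to look up the simulated field at your existing boundaries, but I would collect new ones. At 150 µs, insulating gas can build up on a thin cathode and shift the field either way, even at the anode. Waiting overnight also lets dead cells shed and survivors spread inward, which can exaggerate the threshold.

Make two changes. Enlarge the cathode, starting with 1.2 mm against a 0.5-mm anode at 2.2 mm center spacing, and bring propidium staining forward to 2–4 hours.

Use well-buffered medium and a voltage that places the boundary 0.3–1 mm from the anode. Measure outward from that needle's center, perpendicular to the line between the electrodes. Model the new assembly, including well and fluid depth, at 1 V. Take the field at your measured distance, 5 µm above the bottom, and multiply by your voltage. Publish it with your pulse parameters after checking heating and a second voltage.

These fixes have not worked uniformly across labs. Inspect the cathode during your strongest train, and stain parallel wells out to 24 hours, choosing the largest lesion after resealing.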